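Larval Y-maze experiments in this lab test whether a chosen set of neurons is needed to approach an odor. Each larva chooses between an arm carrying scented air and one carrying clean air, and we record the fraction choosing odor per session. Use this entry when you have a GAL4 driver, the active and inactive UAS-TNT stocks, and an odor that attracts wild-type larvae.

Active UAS-TNT larvae can show weak attraction without any driver, even after backcrossing, so inactive TNT is an insufficient control.

1. Cross both TNT stocks to the background strain. Evidence for this problem is narrow, so check it in the maze.
2. Pilot these offspring and driver with inactive TNT. Fix the lowest concentration attracting all three strongly and equally, because one that saturates wild type may not suffice.
3. Run silenced larvae alongside them. Require significantly less attraction than both active TNT alone and driver with inactive TNT, since either comparison alone can mislead.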